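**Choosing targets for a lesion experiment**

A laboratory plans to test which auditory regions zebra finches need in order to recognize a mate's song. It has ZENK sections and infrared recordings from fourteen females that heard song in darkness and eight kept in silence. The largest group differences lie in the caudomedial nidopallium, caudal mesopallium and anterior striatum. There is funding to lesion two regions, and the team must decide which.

First rebuild the map using only birds that stayed awake, silent and still. Playback can set half or more hopping, even in darkness, and hopping itself induces ZENK, so the present ranking could send the surgeon to a movement area. Count movements blind during the session and preceding hour, derive a cutoff from resting controls without consulting expression, and apply it to both groups. Choose targets where still listeners exceed still controls. If striatal induction appears only in movers, drop that target. If too few listeners remain, test about twice the shortfall before operating.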